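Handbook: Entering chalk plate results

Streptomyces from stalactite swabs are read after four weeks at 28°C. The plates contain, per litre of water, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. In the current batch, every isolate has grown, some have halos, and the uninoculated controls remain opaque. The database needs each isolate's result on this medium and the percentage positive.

1. Check the recipe, because glucose in minimal agar can suppress clearing by cave Streptomyces and make a sugar-free retest necessary. These plates contain no added sugar, so score them as usual.
2. Enter halos as positive, since the controls stayed opaque. Log growth separately, because it does not imply dissolution.
3. Enter the rest as "no detectable dissolution on asparagine minimal carbonate agar", since other media may give different results.
4. Divide positives by isolates tested and multiply by 100 to obtain this medium's percentage.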